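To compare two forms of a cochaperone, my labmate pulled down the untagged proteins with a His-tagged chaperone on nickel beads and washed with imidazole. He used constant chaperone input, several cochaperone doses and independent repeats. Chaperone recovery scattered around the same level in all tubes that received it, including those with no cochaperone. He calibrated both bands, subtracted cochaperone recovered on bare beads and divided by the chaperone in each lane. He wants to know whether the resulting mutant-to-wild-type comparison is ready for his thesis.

**Review.** First compare the chaperone recovered alone with the chaperone recovered at each dose of each partner, because that decides whether it is a fair denominator. He has this comparison, and the level is the same throughout. His normalization can stand.

The check is needed because imidazole can wash tagged bait off metal resin, and for some pairs binding reduces that loss. Bait recovery then climbs with the effective partner, so dividing by it erases some of the contrast with a defective one. His repeats show no such climb. The remaining variation is consistent with handling, and division may usefully reduce it.

He should keep calculating (cochaperone with chaperone − cochaperone on bare beads) / recovered chaperone, with all amounts in pmol. Relative binding is that quantity for the mutant divided by the same quantity for wild type at an equal dose.

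The thesis should display the individual repeats and the chaperone recoveries, so that readers can see why the calculation is justified. He should describe the outcome as relative binding under these wash conditions, since it does not measure affinity.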